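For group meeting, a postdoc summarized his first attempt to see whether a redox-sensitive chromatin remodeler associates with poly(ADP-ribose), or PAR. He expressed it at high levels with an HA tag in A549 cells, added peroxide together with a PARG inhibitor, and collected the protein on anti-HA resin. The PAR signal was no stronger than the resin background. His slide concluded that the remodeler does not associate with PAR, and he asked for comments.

The conclusion assumes that there was PAR to recover. Too much CHD6 strongly curbs the PAR response to peroxide, regardless of PARG inhibition, and his remodeler might do likewise. He should begin by blotting unfractionated lysates from remodeler and tag-only cells for PAR, with and without peroxide, keeping the inhibitor throughout. Should the response be largely lost, repeating the precipitation will not help. He should instead mix extract with immobilized biotin-PAR and detect captured protein through its HA tag. Biotin-only beads and a tag-only sample will reveal stickiness, while tagged CHD4 will show whether capture works.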